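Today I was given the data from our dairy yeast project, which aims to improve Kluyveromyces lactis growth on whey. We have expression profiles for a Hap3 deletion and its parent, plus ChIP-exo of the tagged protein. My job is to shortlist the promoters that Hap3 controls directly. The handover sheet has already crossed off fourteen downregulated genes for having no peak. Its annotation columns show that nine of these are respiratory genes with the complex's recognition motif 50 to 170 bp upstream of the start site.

Those nine motifs sit just where ChIP tends to miss this complex in baker's yeast, where about a third of its sites can go unseen. That may not transfer to our species, so I'll check recovery of established targets. Meanwhile, I'm restoring all nine as unconfirmed candidates. Another good ChIP dataset might recover several, but a second blank won't eliminate any. To test occupancy without antibodies or crosslinking, I'll compare UV dimer maps from cells and naked DNA, looking for motif footprints that disappear when Hap3 is deleted.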